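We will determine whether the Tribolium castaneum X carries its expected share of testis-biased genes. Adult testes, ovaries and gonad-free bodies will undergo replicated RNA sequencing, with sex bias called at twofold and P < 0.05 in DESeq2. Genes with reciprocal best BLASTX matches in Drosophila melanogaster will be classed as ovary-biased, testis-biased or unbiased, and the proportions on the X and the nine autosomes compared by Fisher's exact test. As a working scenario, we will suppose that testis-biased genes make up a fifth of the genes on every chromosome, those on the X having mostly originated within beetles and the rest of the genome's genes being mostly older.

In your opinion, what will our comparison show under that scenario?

The test responds to the proportion of testis-biased genes among those with a reciprocal Drosophila match. That represents a whole chromosome only if the filter treats testis-biased and other genes comparably on the X and autosomes.

Here it does not. Genes that originated within beetles generally have no fly ortholog, and recent duplicates usually lose the reciprocal match to their parent gene. Most X-linked testis-biased genes will therefore be discarded, while the older autosomal ones are retained much more often.

The effect is large. As a rough illustration, take 100 X-linked genes, 20 of them testis-biased. If 60% of older genes pass but only 15% of these testis genes do, 3 remain beside 48 others, or about 6%. The autosomes stay near 20%. With several hundred X-linked genes retained, Fisher's test should detect that readily. A true shortage would look the same, and sequencing replicates cannot distinguish the two.

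The comparison will thus show an apparent, probably significant, depletion of testis-biased genes on the X, although every chromosome carries the same share. The test should be run on all expressed, chromosome-assigned Tribolium genes, with orthology used afterwards to compare old and young genes.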